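A control that shares the treatment's effect conceals it. Mice bred for conditional gene deletion carry an insertion meant to be harmless until deletion is triggered. In one Atf4 line, the insertion already disables the gene, so deleting it seems to change nothing.

Likewise, plain buffer can burst washed red blood cells, whereas added protein protects them, probably by coating surfaces. When a protein is tested for damaging these cells, subtracting the buffer reading can erase its real activity. Both baselines have already shifted.

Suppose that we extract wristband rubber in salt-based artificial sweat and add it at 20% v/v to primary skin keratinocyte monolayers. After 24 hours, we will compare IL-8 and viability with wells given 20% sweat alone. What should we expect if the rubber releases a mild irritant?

Our reference is also an exposure, and any response to it gets counted as zero. Like the insertion or the buffer, sweat might produce the outcome itself, making the rubber look gentler than it is.

For skin this is only a suspicion. In oral epithelial monolayers, however, salt-only artificial saliva at 5–20% can raise IL-8 up to about 15-fold with viability intact. That effect is unexplained and differs with recipe and model, so measure your own.

1. Compare 1, 2.5, 5, 10 and 20% blank sweat with medium.
2. Use the highest percentage within a preset tolerance. If none qualifies, change model or extract in medium.
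3. Verify that a known irritant gives a clear response there.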